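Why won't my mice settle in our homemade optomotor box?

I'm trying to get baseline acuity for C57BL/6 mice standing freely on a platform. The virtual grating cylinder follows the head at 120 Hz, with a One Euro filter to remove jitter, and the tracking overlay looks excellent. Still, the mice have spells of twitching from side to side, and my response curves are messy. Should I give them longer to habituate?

Your display may be startling them. Fast recentering makes stripes loom on one side, the mouse recoils, and the cylinder jumps again. One Euro smooths least during exactly those movements.

Replace it with a plain average of the last 80 head positions, about 0.7 seconds, and accept the lag. Apply this only to the cylinder's center, leaving rotation and scored angles alone. This advice comes from limited observation, so verify it on live mice by plotting head and center together. Increase the window until they stop driving each other, then keep it for all animals.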